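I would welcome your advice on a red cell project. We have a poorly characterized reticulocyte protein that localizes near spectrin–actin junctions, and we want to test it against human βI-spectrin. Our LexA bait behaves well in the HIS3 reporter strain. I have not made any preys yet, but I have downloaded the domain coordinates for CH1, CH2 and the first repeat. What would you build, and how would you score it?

Your most valuable prey needs a boundary that those coordinates won't show. The first helix within CH2 restrains βI-spectrin's binding to protein 4.1R and actin, and it could hide your protein's site as well. Dropping only CH1 leaves that restraint in place.

1. Locate the helix on a structure. Begin one prey immediately after it and continue through the linker and first repeat. Mouse βII 185–411 is your alignment guide.
2. Build its twin with the helix put back, corresponding to βII 169–411.
3. Make the third prey the entire region, since a protein near actin junctions might bind CH1.
4. Rank growth on 0, 1, 2, 5, 10, 25, 50, 100 and 200 mM 3-aminotriazole, and blot any weak prey to confirm expression.
5. Challenge positives with bait point mutants and a paralogue cut at the same position, because partial domains can stick nonspecifically.

Much better growth without the helix would point to inhibition. Whether the contact operates in reticulocytes needs its own experiment.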